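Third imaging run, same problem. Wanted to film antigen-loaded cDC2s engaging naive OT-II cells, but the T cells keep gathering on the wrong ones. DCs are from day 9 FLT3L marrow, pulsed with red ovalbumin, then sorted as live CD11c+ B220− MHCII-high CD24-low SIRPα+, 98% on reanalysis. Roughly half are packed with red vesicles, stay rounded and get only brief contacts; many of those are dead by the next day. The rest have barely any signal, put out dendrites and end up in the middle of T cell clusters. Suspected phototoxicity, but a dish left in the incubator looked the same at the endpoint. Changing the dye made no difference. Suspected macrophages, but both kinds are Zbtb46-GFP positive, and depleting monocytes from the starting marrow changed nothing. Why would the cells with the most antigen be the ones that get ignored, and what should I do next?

Your T cells are probably choosing correctly. The bright, rounded cells are most likely CD115+ CX3CR1+ cDC2 precursors, which can fill half this gate in FLT3L cultures. They capture antigen avidly but prime poorly and often die in co-culture. The dim cells fit cDC2s, which take up little but present it well, and the red signal reports stored protein rather than surface peptide-MHCII. The precursors express Zbtb46 and come from DC progenitors, so neither your reporter nor monocyte depletion would exclude them.

The quickest check is to stain a pulsed culture for CD115, CX3CR1 and CD83 and plot each against red signal within your gate. Use FMOs and keep cells cold, as CD115 is labile. I'd expect bright cells to be CD115+ CX3CR1+, and dim cells to lack both, with CD83 marking the mature ones. Include an unpulsed culture to check for maturation by endotoxin in the ovalbumin. Add XCR1 too, as subset markers blur with maturation.

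Two other things could contribute:

- The clusters may be antigen independent, since mature DCs gather T cells anyway. Compare unpulsed DCs and read OT-II CD69 after overnight culture. Activation only with pulsed cells means the dim DCs really are presenting.
- The bright cells may be overloaded or damaged. If they are annexin V positive straight after sorting, or their unpulsed counterparts survive better, lower the dose and spin aggregates out of the stock.

For the next film, if the stain agrees:

- Pulse the culture with 50 to 100 µg/mL low-endotoxin ovalbumin for 1 to 2 h, then wash.
- If you want mostly mature cells, give 100 ng/mL LPS or 1 µM CpG for 12 to 16 h, keeping FLT3L present.
- Sort CD115− CX3CR1− cells from your gate, with extra to cover losses. Selecting CD86-low or CD83-negative cells alone would enrich the precursors.
- Label the DCs with a cytoplasmic dye, since the red will be faint, and add three to five T cells per DC.

If contacts are still poor, load matured cDC2s with 1 µg/mL OVA 323-339 peptide for an hour. That bypasses uptake and processing, giving you both a positive control and a dependable fallback for filming.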